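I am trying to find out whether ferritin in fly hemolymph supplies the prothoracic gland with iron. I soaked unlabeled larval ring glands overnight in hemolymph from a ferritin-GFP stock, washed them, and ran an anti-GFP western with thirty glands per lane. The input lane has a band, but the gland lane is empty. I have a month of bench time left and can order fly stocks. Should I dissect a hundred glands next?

Empty lanes like yours can arise even when iron is arriving. Each cage probably bears only a few GFPs around as many as 4,500 iron atoms, so substantial delivery brings little antigen. Alternatively, GFP may obstruct binding, and extra glands would not help. Which explanation applies is unsettled.

Spend the month measuring relief of iron starvation. Use gland-specific AGBE RNAi recipients, whose vesicle traffic works but whose heme precursors build up and glow red under ultraviolet light.

Rear untagged donors on iron-supplemented or iron-chelated food. Add their hemolymph to recipient brain-ring gland complexes in Schneider's medium for one to two days. Delivery should lower both the glow and Alas mRNA against medium alone, with qPCR catching partial responses.

Use co-cultured fat body as your positive control. Also test ferric ammonium citrate and hemolymph from transferrin-1 knockdowns, confirming that their fat bodies no longer rescue. Trafficking-impaired Evi5-deficient glands should stay starved.

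Rescue that depends on donor iron, withstands transferrin loss, and cannot be mimicked by citrate-bound iron points to ferritin, although other carriers remain possible.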